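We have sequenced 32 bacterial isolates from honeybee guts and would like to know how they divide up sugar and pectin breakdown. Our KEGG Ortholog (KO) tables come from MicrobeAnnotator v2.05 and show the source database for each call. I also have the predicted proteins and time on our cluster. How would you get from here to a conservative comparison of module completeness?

Most people would begin by keeping only rows labeled KOfam, trusting its curated score thresholds. However, some KOfam profiles have no threshold, and your version lets any match to those through, regardless of score or e-value. These calls carry the KOfam label too, so they survive the filter and fill pathway gaps falsely.

Filter on the profile metadata instead. In your release's ko_list file, identify entries whose threshold is not a number, and drop those KOs whatever their source label says. Should a sugar module depend on one, either report it as unassessed or set a cutoff equal to the lowest score among the sequences used to build that profile.

Keep ordinary hits that pass their thresholds. Next, use your cluster to repeat the search without filtering. An unassigned protein earns a KO only if all its hits with e-value ≤ 1e-5 and bit score ≥ 0.5 × threshold point to that KO.

Finally, rebuild completeness using the lowest e-value accepted hit per protein. Recovered enzymes may prefer a related sugar, so examine domains and adjacent genes before claiming specialization.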